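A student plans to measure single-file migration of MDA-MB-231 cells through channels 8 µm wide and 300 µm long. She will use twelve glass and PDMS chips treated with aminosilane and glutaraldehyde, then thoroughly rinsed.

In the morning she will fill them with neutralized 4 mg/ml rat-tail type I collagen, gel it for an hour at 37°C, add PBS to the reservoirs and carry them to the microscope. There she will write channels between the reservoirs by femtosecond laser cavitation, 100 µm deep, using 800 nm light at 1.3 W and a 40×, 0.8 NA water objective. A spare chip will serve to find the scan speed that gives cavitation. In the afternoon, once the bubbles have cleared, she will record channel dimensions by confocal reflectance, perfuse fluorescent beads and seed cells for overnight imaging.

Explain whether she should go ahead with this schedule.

A cavitation bubble makes a channel largely by pushing collagen fibrils aside and packing them into a wall. Whether that channel lasts depends on the state of the gel when it is written, so the step to examine is the single hour between filling and moving to the microscope.

Several other worries are already covered. Aminosilane and glutaraldehyde anchor the gel against detachment, and thorough rinsing should remove toxic free aldehyde. A water objective should focus well at 100 µm depth, and the spare chip will show whether enough power arrives. No cells are present during writing, so the laser cannot injure them.

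Now consider what the chip contains after an hour. It will look solid, because a connected network forms before assembly is complete. Yet it may still hold soluble collagen and small aggregates between fibrils that are continuing to consolidate. The bubble displaces the network, but the liquid that returns as the bubble clears can carry unassembled collagen into the lumen. That material could form new fibrils, particularly on rewarming, while the young walls may relax inward. A movement of just 2 µm from each side would halve an 8 µm channel.

Would her afternoon checks catch this? Reflectance and beads should reveal outright collapse, although by then all twelve chips would have been written. Slower changes could escape notice, since beads can pass through a sparse mesh and the dimensions are recorded before the night at 37°C. Cells might then be squeezing past or digesting collagen in channels she believes to be open. This is a plausible risk rather than a certain failure, since concentrated collagen does most of its assembly quickly, but waiting costs very little.

She should change the schedule by casting the gels the day before and keeping them at 37°C under PBS overnight. She should also write the spare first and confirm that its channels remain open and near 8 µm after a few warm hours, then write and seed the twelve chips.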